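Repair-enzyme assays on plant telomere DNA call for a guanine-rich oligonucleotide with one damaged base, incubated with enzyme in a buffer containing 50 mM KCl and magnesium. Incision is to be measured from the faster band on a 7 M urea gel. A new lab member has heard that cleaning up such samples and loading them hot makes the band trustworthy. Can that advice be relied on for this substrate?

1. Chelate with EDTA, ethanol-precipitate, and dissolve in salt-free 7 M urea buffer. Otherwise, some intact guanine-rich DNAs fold within minutes of cooling and run like cut strands.
2. Heat at 90 °C for five minutes and load immediately. Either precaution prevents the false band in individual sequences of one DNA family, and the pair should help with telomeric DNA too.
3. Include an enzyme-free lane, since your substrate might behave differently.
4. Label each side of the lesion differently, since incision makes two pieces. Score incision when both appear and the control stays full length.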